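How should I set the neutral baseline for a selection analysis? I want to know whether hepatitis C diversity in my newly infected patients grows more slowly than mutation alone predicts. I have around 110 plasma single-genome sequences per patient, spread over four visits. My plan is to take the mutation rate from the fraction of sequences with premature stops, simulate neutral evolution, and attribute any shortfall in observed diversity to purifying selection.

Genomes with premature stops can persist within a patient, so several sequences with the same stop usually represent one mutation. Rescue by intact genomes is the likely explanation, although it is inferred rather than demonstrated. Counting every copy would raise your baseline and could create a shortfall that you would mistake for selection.

Before calibrating, test for APOBEC3 editing, which appears as excess guanine-to-adenine changes at tryptophan codons in its preferred contexts. Such sites mutate repeatedly, so model them separately and require evidence of shared ancestry before merging anything there.

Elsewhere, independent matches among 110 genomes are negligible. Put all four visits together and let N be the number of distinct combinations of patient, founder lineage, position and substitution. Let T be all possible stop-creating substitutions at those sites, summed over every sequence, identical or not. Simulate with μ = 3N/T.

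Rerun at both exact Poisson limits and with the unmerged count. With about ten events, the twofold sampling uncertainty may outweigh the correction. Be cautious about a modest shortfall, since inherited singletons and reverse transcription errors probably still inflate μ.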